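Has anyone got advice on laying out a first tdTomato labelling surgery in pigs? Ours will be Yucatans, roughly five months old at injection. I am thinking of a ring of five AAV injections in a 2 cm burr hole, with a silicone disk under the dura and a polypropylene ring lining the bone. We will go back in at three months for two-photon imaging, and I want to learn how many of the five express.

I would drop the circular pattern and put the injections toward the midline side. At your interval, lateral sites in these animals end up under bone and medial ones stay visible, so you could undercount your successes. There is too little observation to say how often it happens or to give you a safe distance.

Stay off the sagittal sinus and the cortical vessels, and draw every injection onto a picture of those vessels. Keep the polypropylene ring, because it reduces ingrowth and makes reopening easier, but do not rely on it to prevent burial. Placing the disk can tear veins, which may bleed again later, so confirm that bleeding has stopped before you close.

When you go back in, match the vessels to your picture first. For any site beneath bone, enlarge the hole, resecure the window and then look for tdTomato. If a dark site is out in the open, check for an opaque membrane under the disk. Remove it if present and put in a new window. Make your count only after all five sites are in view.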